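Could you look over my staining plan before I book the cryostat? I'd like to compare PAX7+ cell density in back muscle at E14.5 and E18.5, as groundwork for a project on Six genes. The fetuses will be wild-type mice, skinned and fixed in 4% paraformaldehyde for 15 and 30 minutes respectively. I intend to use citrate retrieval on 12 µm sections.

Your plan suits this tissue. The concern about citrate missing PAX7+ cells, itself only anecdotal, applies to Six1/2/4/5 quadruple knockouts fixed briefly in their skin. Your fetuses are wild type, and citrate reveals their PAX7 at both ages. Heat the sections in pH 6 citrate at 95°C for 15 minutes, cool for 20 minutes, and block in 0.5% Triton with 5% horse serum. Stain alongside a no-primary control, then count at matched anatomical levels. Go ahead and book the cryostat.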